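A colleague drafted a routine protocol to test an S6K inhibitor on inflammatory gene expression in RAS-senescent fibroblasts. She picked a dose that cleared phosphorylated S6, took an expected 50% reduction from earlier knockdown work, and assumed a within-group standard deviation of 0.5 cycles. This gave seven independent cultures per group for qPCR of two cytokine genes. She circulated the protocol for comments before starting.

The arithmetic is sound, but the 50% expectation is poorly supported, and it dominates the answer. Clearing phospho-S6 does not make a drug equivalent to knockdown. During RAS-induced senescence, loss of S6K1 or S6K2 alone reduces cytokines with phospho-S6 nearly intact. The inhibitor LY2584702 does almost the reverse, removing the signal while leaving most IL1A and IL1B expression. Why they differ is not known.

First, she should replace the effect size with one measured for her compound and her genes. Lacking that, 20% is a sensible placeholder, and the protocol should acknowledge that there may be no detectable change.

Second, she should convert the fractional reduction r using δ = −log2(1 − r). Her target shrinks from one cycle to 0.32.

Third, she should recalculate. For 80% power at two-sided α = 0.025 per gene, an unpaired design takes about 19(σ/δ)² + 2 cultures per group. At her σ of 0.5, seven becomes about 48.

Fourth, she should try pairing. A pilot in which every independent induction supplies both a vehicle and a drug culture will give s, the standard deviation of the ΔCt differences. She then needs about 9.5(s/δ)² + 3 pairs. If that remains out of reach, her stated aim should be to rule out a large reduction with a confidence interval.

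Fifth, she should add combined S6K1/2 knockdown and an mTOR inhibitor to show that the transcripts can respond. Suitable starting doses are 25 nM Torin1 and, if it is her compound, 2 µM LY2584702, renewed every other day.

Finally, she should verify that her inhibitor lowers phospho-S6 without reducing phospho-4EBP1 or releasing growth arrest. With working controls, a weak response would be believable, though it would not make S6K dispensable.

This caution derives from a single inhibitor in a single human fibroblast model, so her own pilot should guide the final design.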